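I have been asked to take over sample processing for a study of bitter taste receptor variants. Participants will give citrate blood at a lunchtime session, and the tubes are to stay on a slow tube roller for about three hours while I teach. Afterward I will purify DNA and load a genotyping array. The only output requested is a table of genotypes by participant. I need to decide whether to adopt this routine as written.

First I should check what will be measured from these tubes, and it is only genotype. Citrate on a roller gives me pause, since three hours of gentle rotation clumps platelets and lowers their count by roughly 30%. If anyone needed that count, I would draw EDTA or run the citrate immediately. But clumped platelets cannot alter the alleles in white cell DNA, so the array will answer the same question either way. I will keep the routine, let the tubes roll during class and extract when I get back.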